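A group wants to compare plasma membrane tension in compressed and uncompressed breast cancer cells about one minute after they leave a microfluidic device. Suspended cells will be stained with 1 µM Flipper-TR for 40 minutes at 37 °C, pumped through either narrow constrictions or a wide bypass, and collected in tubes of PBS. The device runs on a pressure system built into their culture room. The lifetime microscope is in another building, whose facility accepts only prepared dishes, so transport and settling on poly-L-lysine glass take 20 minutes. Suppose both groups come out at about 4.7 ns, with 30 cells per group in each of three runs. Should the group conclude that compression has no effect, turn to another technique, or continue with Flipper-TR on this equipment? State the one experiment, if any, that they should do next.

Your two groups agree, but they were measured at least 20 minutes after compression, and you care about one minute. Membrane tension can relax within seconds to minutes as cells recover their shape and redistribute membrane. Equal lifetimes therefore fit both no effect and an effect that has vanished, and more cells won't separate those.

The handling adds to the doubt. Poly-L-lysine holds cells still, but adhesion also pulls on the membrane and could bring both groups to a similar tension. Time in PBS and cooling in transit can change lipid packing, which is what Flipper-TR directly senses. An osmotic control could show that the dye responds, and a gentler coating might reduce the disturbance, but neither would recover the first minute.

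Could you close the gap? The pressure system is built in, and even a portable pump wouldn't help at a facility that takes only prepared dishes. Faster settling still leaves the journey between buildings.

The remaining option is to stop the cells recovering before they travel. You already collect them in tubes, so adding fixative at a chosen moment is easy, and it would act before cooling or adhesion. The doubt is whether it would also erase the signal.

No argument from your setup can settle that. It has been found experimentally that cells stained alive with Flipper-TR and fixed in paraformaldehyde while perturbed can retain a lifetime difference, with stretched cells still reading higher. This has not been established across many cell lines, which gives the osmotic control a useful job, since it can show whether a known stretch remains visible in your cells after fixation.

I'd continue with Flipper-TR on this equipment. Stain and pump as before, then bring both the constricted and bypass samples to 4% paraformaldehyde one minute after exit. Fix for 15 minutes at room temperature, rinse twice, and prepare and image the dishes on a common schedule. In each run, give the same fixation to stained cells in normal PBS and cells still swollen in half-strength PBS.

If the swollen cells read higher, you can interpret the constricted versus bypass comparison as a relative indication of tension around the time of fixation. If they don't, equal lifetimes still cannot show that compression has no effect.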